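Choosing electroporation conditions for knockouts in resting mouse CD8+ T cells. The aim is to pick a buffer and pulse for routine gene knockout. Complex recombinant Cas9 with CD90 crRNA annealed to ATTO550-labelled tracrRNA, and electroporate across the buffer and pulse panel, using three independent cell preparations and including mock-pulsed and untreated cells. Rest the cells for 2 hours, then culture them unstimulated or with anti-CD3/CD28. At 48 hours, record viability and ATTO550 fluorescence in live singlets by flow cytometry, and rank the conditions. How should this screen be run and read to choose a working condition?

The obvious reading is that the condition giving the most ATTO550-positive cells with good viability is the best one for knockout.

However, the dye reports only where the tracrRNA, or a fragment of it, has ended up. RNA stuck to the surface, held in endosomes or separated from Cas9 still fluoresces, whereas knockout needs active complex in the nucleus. This would matter little if every condition shared the same relationship between brightness and editing, but buffer and pulse can themselves change complex stability and nuclear entry. Two conditions could both be nearly all positive and edit very differently. Mock-pulsed and untreated cells will not expose this, and division will begin to dilute the dye in stimulated cultures.

The guide already targets a surface protein, so stain for CD90 with an antibody matching the strain's allele, in a channel well separated from ATTO550. Add a nontargeting complex to set the gate and an unpulsed sample with labelled complex to measure sticking. Keep the 48-hour viability reading, but allow existing CD90 to turn over: read stimulated cells at roughly days 3 to 5 and resting cells, maintained in IL-7, at roughly days 5 to 7. Confirm the leading conditions by sequencing the target site.

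The fluorescence ranking cannot choose the working condition. Choose the one that consistently gives a high CD90-negative fraction and the most live knockout cells per input cell across all three preparations.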